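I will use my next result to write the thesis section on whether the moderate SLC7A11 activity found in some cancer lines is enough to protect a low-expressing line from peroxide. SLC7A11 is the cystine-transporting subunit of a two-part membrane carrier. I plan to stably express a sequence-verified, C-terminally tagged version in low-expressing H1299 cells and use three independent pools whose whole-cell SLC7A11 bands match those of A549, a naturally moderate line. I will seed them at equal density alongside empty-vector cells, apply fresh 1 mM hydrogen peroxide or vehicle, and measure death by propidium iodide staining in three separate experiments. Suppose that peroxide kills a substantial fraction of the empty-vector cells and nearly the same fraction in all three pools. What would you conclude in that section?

Your claim concerns SLC7A11 activity, while your pools are matched on total protein, so the question is whether one guarantees the other.

The assay itself looks informative. Cells consume peroxide quickly, making the dose per cell important, but fresh solution and equal seeding take care of that. Substantial but incomplete killing leaves room to see protection, and three independent pools make an unlucky integration site an implausible explanation. Very high cystine uptake can backfire under peroxide, because reducing cystine and clearing peroxide both drain NADPH. At an A549-like protein level, however, you have little reason to suspect that overload.

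The harder issue is what happens to the protein after it is made. SLC7A11 must pair with SLC3A2 and travel to the plasma membrane before it imports any cystine. You are adding only one subunit, which must compete with other light chains, including LAT1, for the partner that H1299 supplies. Unpaired protein can be held inside the cell and continually degraded and replaced, all while contributing to a convincing band. The tag might also affect trafficking, which sequence verification cannot exclude. Your pools could therefore match A549 on a blot while importing little more cystine than empty-vector cells. Equal death would follow, just as it would if transport rose properly and failed to protect. All three pools share the construct and host, so their agreement cannot separate these explanations.

I would write that expressing tagged SLC7A11 at A549-like total abundance did not detectably protect H1299 from 1 mM peroxide, and that the sufficiency of moderate activity remains unresolved. I am confident of that limit, although failed delivery to the surface is only a possibility. Before going further, measure erastin-sensitive cystine uptake in the pools, empty-vector cells and A549 side by side. Only if the pools rise to roughly the A549 rate should your thesis say that moderate activity is insufficient under these conditions.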